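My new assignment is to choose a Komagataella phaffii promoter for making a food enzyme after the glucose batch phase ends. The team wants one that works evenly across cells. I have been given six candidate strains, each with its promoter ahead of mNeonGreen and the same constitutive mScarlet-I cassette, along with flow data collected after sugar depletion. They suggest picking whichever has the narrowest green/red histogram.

The sampling time bothers me. When Saccharomyces runs out of glucose, some cells become very acidic and others stay closer to normal. I would have guessed from the familiar pKa figures that both colors would fade together, but the values reported in yeast are around 5.4 for mNeonGreen and 4.0 for mScarlet-I. Green takes nearly all the loss. A perfectly even promoter could show two humps, and I would throw it away.

I'll ask for the candidates to be recloned ahead of mScarlet-I and retested under conditions known to activate them. My score will be red height/FSC-H, meaning forward-scatter height, with buds and doublets gated out. Size is an imperfect proxy for overall expression, but keeping green as the denominator would inflate the acidic cells.

Since I am borrowing this reasoning from another species, I'll run constitutive green and red Komagataella through depletion too. I want to see red rising with FSC-H and a single red/FSC-H peak before ranking anything. If a separate pHluorin2 strain shows uniform, near-neutral pH, the existing two-color data are usable after all.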